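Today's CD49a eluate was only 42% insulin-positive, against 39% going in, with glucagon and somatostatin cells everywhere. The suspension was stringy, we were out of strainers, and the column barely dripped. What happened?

The column almost certainly clogged. DNA from damaged cells made the suspension stringy, and the unstrained clumps lodged in the matrix, trapping cells whether or not they were labelled. The plunger then pushed out essentially your starting mixture, which explains 42% against 39%. This run says little about whether CD49a selection works in your cells.

Next time, dissociate gently with Accutase or TrypLE, checking every few minutes and avoiding hard pipetting. Wash, then give the cells 5 to 10 minutes in DNase I at about 100 µg/ml in a buffer containing magnesium and calcium. Do this before moving to EDTA-containing sorting buffer, which inhibits the enzyme. Look for mostly single cells and at least 85% viability before labelling.

Filter through 30 to 40 µm mesh immediately before loading. Sterile nylon mesh or a strainer-cap flow tube will do, but with no filter I'd leave the clusters in culture until one arrives. Use cold, degassed buffer, since bubbles also block columns. On an LS column, around 10 million cells in 1 to 2 ml is a comfortable load, followed by three 3 ml washes. If it stalls, recover the cells, filter again and use a fresh column.

If today's cells are still alive and healthy, treat them with DNase, filter when you can, and rerun them. If that means waiting overnight, return them to culture, then dissociate and relabel. Keep the flow-through too, as it may hold useful β cells.

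Should purity stay poor with a freely running column, check CD49a against insulin or C-peptide in the input, flow-through and eluate. Many CD49a-negative cells in the eluate call for a second column, while labelling of nearly everything calls for antibody titration. If the glucagon cells really are CD49a-positive, deplete with CD26 first. A good run can reach roughly 70 to 80% β cells, with some somatostatin cells remaining.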